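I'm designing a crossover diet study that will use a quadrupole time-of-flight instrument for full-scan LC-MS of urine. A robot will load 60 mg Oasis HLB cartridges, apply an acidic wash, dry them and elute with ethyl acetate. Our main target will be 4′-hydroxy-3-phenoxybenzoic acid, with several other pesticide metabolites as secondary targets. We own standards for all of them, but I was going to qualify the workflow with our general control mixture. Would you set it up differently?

I would, because about 90% of your main target will never reach the spectrometer. Your control mixture can look excellent regardless, since most compounds survive that extraction. Bond Elut Plexa 30 mg gives full recovery of this metabolite. One suspicion is that HLB's pyrrolidone groups won't let go of it in ethyl acetate, though I could also believe that the bigger bed stays damp.

Have the robot process pooled urine on both sorbents, with reagent and urine blanks. For each, add your actual targets to three aliquots before loading and to three eluates before drying down. Use labeled versions of anything already present. Give Plexa 1 mL each of wash (1% formic acid in 5% methanol) and ethyl acetate, drying in between, and give HLB 2 mL each. The ratio of the two extracted-ion areas, before over after, is your recovery.

Read it compound by compound, as 5-hydroxy-imidacloprid does well on HLB and badly on Plexa. If neither covers your list and a second elution with methanol frees the missing material, my first try would be another eluent. Otherwise, build the study around Plexa.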